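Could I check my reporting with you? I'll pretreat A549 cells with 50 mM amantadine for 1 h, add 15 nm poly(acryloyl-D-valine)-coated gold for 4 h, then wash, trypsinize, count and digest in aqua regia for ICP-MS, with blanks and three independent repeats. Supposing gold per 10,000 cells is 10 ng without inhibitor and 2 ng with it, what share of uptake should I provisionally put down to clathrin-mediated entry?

The arithmetic gives (10 − 2)/10, or 80%, but assigning that to clathrin requires otherwise healthy cells. Blanks and repeats could all look fine without testing this.

The vulnerable step is the pretreatment. Amantadine is normally used against clathrin-mediated entry at roughly a few hundred micromolar to a few millimolar. At 50 mM, this amphiphilic weak base will neutralize and swell acidic compartments and disrupt membranes, while its hydrochloride adds roughly 100 mOsm. Severe injury or death is likely within the five hours, even if the drug is removed after the first.

Normalizing to cell number corrects for detached cells, but injured or dead cells that remain are still counted despite having lost active uptake by every route. That could readily explain the entire fivefold fall, with the remaining 2 ng partly reflecting surface-bound gold.

No share should therefore be assigned to clathrin, even provisionally. The reportable result is 80% less cell-associated gold after a probably cytotoxic treatment. Check whether 50 mM is a unit error or a stock concentration, then repeat at a dose that preserves viability over the full exposure and blocks transferrin uptake while sparing a clathrin-independent cargo. Clathrin or AP-2 knockdown would provide confirmation.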